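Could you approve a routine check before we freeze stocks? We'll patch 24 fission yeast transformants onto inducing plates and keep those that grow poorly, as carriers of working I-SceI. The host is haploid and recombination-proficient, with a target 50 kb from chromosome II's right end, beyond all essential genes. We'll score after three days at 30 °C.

You are rejecting candidates because one downstream response is absent, which loses any that work without producing it. In mouse hunger neurons, a functioning Gs-coupled receptor can similarly leave the activation marker c-fos unchanged, though nobody knows why.

Your good transformants will grow well, so you'd discard them. After this cut, the tip is lost and about 19 kb is degraded, until a repeat recombines to supply another end. Nearly all cells recover.

The plan isn't ready, because growth here says nothing about cutting. Use a host with the target at lys1, or add a marker distal to your target. With the marker, induce without selection, recover colonies and replica-plate. Look for loss above uninduced background, confirm it by PCR, and freeze the corresponding uninduced stocks.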